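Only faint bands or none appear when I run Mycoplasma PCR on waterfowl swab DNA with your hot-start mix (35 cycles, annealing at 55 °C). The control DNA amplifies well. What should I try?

Try the extracts at 1:5 and 1:10 with 0.4 µg/µl BSA, because inhibition is the likeliest cause, especially with cloacal swabs. In the same run, spike a little control DNA into a neat extract and into water. If only the extract fails, inhibition is confirmed, and an inhibitor removal column should rescue stubborn samples.

If the spike amplifies normally, there is probably little target. Go to 40 cycles with up to 5 µl of template per 25 µl, watching your blanks. An avian housekeeping PCR will reveal poor swabs needing re-extraction or resampling. If these are throat swabs from healthy wild geese, try cloacal swabs, since that is where they mainly carry mycoplasmas.

With good host DNA, suspect primer mismatches and try a 50 to 58 °C gradient or another genus primer pair. Sequence a couple of faint bands to confirm them, and use qPCR if they stay marginal. Some birds will simply be negative.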